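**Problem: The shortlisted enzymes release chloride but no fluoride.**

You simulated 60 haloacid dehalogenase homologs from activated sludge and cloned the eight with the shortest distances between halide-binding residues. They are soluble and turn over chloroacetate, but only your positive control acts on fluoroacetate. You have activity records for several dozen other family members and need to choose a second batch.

**Likely cause:** The proteins work, but the selection rule was uninformative. Tight pockets occur in both defluorinators and nondefluorinators. Positions beyond the active site, including the C-terminal tail, affect which substrates are cleaved. Switching to a favored clade will not solve this, as the two types share branches.

**Remedy:**

1. Restore the rejected candidates, and add your eight negatives to the activity records.
2. Align everything from end to end with a structure-aware tool. One-hot encode the columns that vary.
3. Train a 1,000-tree random forest on the measured labels, tuning it by cross-validation.
4. Test it on withheld sequence clusters so that near-copies cannot inflate accuracy. If both it and a nearest-homolog prediction do poorly, pick a diverse batch instead.
5. Otherwise, clone mostly dissimilar candidates with probabilities above roughly 0.8, plus a few lower scorers.

**Verification:** This ranking is only lightly validated, so check whether your high scorers actually outperform the others. Confirm fluoride release by ion chromatography with purified enzyme, and retrain. Activity on fluoroacetate does not establish activity on more heavily fluorinated acids.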